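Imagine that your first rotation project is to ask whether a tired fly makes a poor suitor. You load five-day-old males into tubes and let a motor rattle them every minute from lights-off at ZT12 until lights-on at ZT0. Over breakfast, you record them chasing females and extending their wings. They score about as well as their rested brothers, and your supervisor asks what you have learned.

You have learned only about that schedule, which generally spares courtship. Slide those twelve hours to ZT16-ZT4 and courtship drops. Stretch them to sixteen and it drops severely. So run ZT12-ZT4 at fifteen seconds per minute, testing rested males alongside.

Could the rattling itself be responsible? Give another group ZT20-ZT4 at thirty seconds per minute. Half the window at twice the rate delivers equal shaking with the same finish. If they court much more, prolonged sleep loss is implicated. The evidence comes from one strain, so pilot yours.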